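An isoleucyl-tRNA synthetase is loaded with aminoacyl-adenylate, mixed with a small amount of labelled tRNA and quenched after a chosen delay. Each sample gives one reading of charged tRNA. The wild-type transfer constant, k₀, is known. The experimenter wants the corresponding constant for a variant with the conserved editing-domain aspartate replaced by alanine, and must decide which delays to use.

With loaded enzyme in excess and binding fast, each tRNA reacts once with rate constant k. The signal therefore follows y = y₀ + A(1 − exp(−kt)). At short times this reduces to y₀ + Akt, so a series that ends early cannot separate rate from amplitude.

Assuming k = k₀ invites that problem. The assumption holds for *E. coli*, but in other orthologues this distant substitution can slow synthesis, including transfer, severalfold. Write k = k₀/s instead. Start with s = 3 for eukaryote-like bacterial enzymes, and allow 1 to 5 for others. Since slowed transfer is documented for only one orthologue, s must be measured.

After three wild-type half-lives, t = 3 × 0.693/k₀, the completed fraction is f = 1 − 2^(−3/s). This equals 0.88 for s = 1 and 0.5 for s = 3. After forty, even s = 5 gives over 99% completion. The ratio of these two readings, each less background, thus supplies f, and rearranging gives k = −ln(1 − f)/t.

Choose delays of 0.25, 0.5, 1, 2 and 4 times 0.693/k and fit the full curve. Verify the plateau, and test the fast-binding premise by doubling the enzyme.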